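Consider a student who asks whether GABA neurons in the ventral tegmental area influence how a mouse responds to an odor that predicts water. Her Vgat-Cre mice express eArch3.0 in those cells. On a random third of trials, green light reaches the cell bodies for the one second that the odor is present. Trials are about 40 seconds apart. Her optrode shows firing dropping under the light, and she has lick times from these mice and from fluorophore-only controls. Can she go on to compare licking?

Most of you would compare light-on with light-off trials in each mouse, then ask whether that difference exceeds the one in controls. That is the right analysis here.

Recall when the opsin becomes a worry. Under continuous light, eArch3.0 inhibition of these neurons can fade within a minute, despite its large currents. If she needed many minutes of suppression, we would recommend eNpHR3.0 at about 10 mW, which can hold for half an hour. That advice rests on limited evidence, and findings differ among laboratories, so you would check it by recording through your entire illumination period.

Now, how long is her light on? It lasts one second, with a long dark interval afterward. She never asks the cells to endure prolonged pumping, and her recordings cover the very duration her experiment uses. Arch is well suited to that job.

So she keeps her mice. She confirms that the firing decrease exceeds 95% of the differences obtained by shuffling light-on and light-off bins, verifies that controls received the same light, and analyzes the licking.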